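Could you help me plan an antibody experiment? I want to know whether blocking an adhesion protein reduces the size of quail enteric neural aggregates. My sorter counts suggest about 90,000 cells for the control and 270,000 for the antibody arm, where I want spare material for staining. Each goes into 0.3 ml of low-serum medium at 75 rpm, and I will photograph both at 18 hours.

Bring both arms to 0.3 million cells/ml, counting after recovery from sorting, and spread the antibody cells over three 0.3 ml cultures. Your current plan puts that arm at 0.9 million, where crowding alone can yield smaller, much more numerous aggregates and mimic blocked adhesion. Self-limiting growth does not protect you from this, whereas near 0.3 million modest counting errors should barely alter diameter. Keep sorting gates, speed and timing matched. Support for the density effect is narrow, so check it with an untreated 0.9 million culture when cells allow.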